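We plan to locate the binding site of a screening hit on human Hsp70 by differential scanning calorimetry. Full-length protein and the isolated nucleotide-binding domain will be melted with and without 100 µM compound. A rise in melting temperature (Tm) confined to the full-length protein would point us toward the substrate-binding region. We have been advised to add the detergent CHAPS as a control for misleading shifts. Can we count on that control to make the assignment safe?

The control can expose an ambiguous pattern, but it cannot establish a site. In Hsp70, 100 µM CHAPS raises the full-length Tm by 1–2°C without shifting the nucleotide-binding domain, exactly the pattern we intended to rely on. Results differ between labs, so we will measure its effect on our own preparations.

Both constructs will be scanned in triplicate at 7.5 µM with vehicle, 100 µM hit, 100 µM CHAPS, or ADP as a known ligand, in matched buffer containing 1% DMSO. Shifts will be calculated against each construct's vehicle Tm.

If CHAPS matches the hit's pattern, we will retain the compound and record its site as unresolved. If CHAPS has no effect or the opposite effect, the deleted region will remain a candidate.

Either outcome will be followed by isothermal titration calorimetry on both constructs, with dilution heats subtracted and ADP as the positive control. Failure to saturate will be reported as compatible with either weak or nonspecific binding. We will assign the region only if binding saturates and depends on it, or a structure places the hit there.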